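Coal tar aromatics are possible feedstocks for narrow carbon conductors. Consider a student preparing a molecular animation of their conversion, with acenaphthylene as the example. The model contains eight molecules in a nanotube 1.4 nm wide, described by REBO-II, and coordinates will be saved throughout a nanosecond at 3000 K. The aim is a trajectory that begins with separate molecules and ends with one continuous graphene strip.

Hydrogen plays two roles here. At default bond strength it blocks fusion, yet some must remain on the edges, or the strip tends to roll up. C–H bonds should therefore be weakened only to about 3.8 eV. Increase their attractive exponent β from 1.4344 to 1.54 Å⁻¹, and leave released hydrogen in the simulation. Because each feedstock has its own narrow window, test 1.50–1.57 in increments of 0.01. Select a flat, hexagon-rich product retaining roughly three hydrogens per ten carbons. The resulting trajectory is illustrative and does not establish the real mechanism.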